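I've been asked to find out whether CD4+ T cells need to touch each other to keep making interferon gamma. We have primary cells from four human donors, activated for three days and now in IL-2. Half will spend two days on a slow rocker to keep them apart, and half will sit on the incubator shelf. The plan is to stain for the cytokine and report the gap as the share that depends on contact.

That gap could overstate contact's direct role. Rocking can itself lower surface CD25 and ICAM-1 on activated cells despite added IL-2, so I should expect a less activated baseline. I'll use identical plates and stain both markers at the split and at 48 hours. For each donor, I'll calculate log2(rocked intensity / static intensity) across all live single cells. If the markers fall, I'll report the cytokine gap as a combined effect of motion, contact and activation. Evidence is thin and labs disagree, so my own stains must settle this.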